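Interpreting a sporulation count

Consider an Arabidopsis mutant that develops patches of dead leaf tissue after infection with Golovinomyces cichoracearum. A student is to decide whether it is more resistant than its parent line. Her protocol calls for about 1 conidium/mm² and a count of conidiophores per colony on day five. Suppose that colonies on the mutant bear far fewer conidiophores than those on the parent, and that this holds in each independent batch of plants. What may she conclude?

With a mutant that forms lesions, it is sensible to ask whether the assay could overlook resistance. That happens in Arabidopsis edr2-6. Fungal growth on it resembles growth on wild type through day five after sparse inoculation, yet a week after heavy inoculation it carries roughly a fifth as many conidiophores per leaf area. A likely explanation is that the early assay finishes before the lesions form. A mutant with late lesions therefore needs a heavy inoculation and a day-seven count before it is called susceptible.

The student's mutant, however, already differs strongly and repeatably from its parent on day five. The danger is that resistance will be missed, and her assay has found it. She can follow the ordinary procedure throughout.

1. Grow mutant and parent to the same age under the same conditions, and inoculate them together from one batch of spores at about 1 conidium/mm².

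2. Check the density on agar-coated coverslips set among the pots.

3. Harvest comparable leaves on day five and stain them with trypan blue.

4. Find isolated colonies, in which every stalk can be assigned to a single colony, and count the mature conidiophores in each. Record colonies that have none as zeros.

5. Calculate the mean number of conidiophores per colony for each genotype, and compare mutant with parent within each batch.

6. State the dose, the scoring day and the counting unit alongside the result.

A large, reproducible reduction in this count shows that the fungus reproduces less well on the mutant, which is what she set out to learn. The conclusion needs no support from a heavier dose or a later harvest. She should report the mutant as more resistant than its parent on the strength of the day-five counts.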